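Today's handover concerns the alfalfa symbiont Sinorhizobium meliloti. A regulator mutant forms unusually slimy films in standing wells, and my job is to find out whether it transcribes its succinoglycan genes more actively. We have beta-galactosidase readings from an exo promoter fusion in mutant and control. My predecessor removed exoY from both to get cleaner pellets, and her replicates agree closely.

Remeasure with exoY present, in the standing wells where the slime appears. I'll homogenise those cultures, read activity and density from the same suspension, and quote their mutant-to-control ratio. Blocking polysaccharide synthesis can give a regulator an apparent effect it otherwise barely has, even when the control is blocked too, and close replicates would simply repeat it. I don't know that this happens in rhizobia. Growing her two strains beside mine will check, because a different ratio in hers would suggest that the mutations interact. The intact value goes in my report.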